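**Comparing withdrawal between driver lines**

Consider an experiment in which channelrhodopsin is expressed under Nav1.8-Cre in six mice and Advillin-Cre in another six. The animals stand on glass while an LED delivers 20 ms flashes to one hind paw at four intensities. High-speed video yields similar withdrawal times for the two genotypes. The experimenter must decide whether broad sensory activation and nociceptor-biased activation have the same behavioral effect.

The light's time course must also be varied. Flashes force afferents into synchrony, which can mask differences that gradual stimulation exposes. Alongside the flashes, give each mouse at least seven identical linear ramps, lasting 15 s or until withdrawal. Compute each animal's median latency and its coefficient of variation, the standard deviation divided by the mean, and compare both between genotypes. The second measure matters because a mouse that mixes prompt and very late responses can share a median with a steady one. Only testing will show whether a particular pair of lines separates.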